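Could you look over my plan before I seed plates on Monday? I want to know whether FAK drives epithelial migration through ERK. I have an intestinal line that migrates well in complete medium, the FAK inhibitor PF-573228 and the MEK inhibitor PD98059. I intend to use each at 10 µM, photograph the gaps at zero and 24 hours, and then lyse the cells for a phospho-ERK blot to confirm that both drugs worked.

Add a harvest at one hour, and allow for phospho-ERK moving either way at both times. FAK inhibitor treatment can lift it well above baseline within an hour and keep it there a day later, while FAK phosphorylation and migration decline. Caco-2 cells behave this way, but other systems show a drop or no change, so establish the direction in your line.

1. Give each harvest its own vehicle wells, matching the migration assay's serum, density and dosing.
2. Blot phosphorylated and total FAK and ERK in every arm, because MEK inhibition can also activate FAK.
3. Compute fold change as treated phospho/total over vehicle phospho/total. Set replication from a pilot and test two-sided.
4. Confirm PF-573228 activity by FAK-pY397. Your planned check could reject a working drug.
5. Watch for early suppression followed by rebound with PD98059. If that happens, add intermediate harvests and compare closure over those intervals.
6. Before calling any overshoot feedback, see whether it persists across doses and with an unrelated inhibitor or knockdown.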